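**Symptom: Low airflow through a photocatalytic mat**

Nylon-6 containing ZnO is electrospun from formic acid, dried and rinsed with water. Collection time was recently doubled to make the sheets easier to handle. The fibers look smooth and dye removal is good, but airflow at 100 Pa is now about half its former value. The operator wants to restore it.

Airflow readings reflect the resistance of every fiber layer, so doubling a mat's thickness roughly halves the flow at fixed pressure.

ZnO becomes a suspect when it is spun in a sacrificial shell around uncured silicone, where the fibers can merge into a film after curing and washing. Nylon solidifies simply by drying, so it has no cure to disrupt, and attaching the particles afterward is unnecessary.

Leave the ZnO in the spinning solution. Shorten the collection time, use an open backing mesh for strength, and remeasure thickness and airflow.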